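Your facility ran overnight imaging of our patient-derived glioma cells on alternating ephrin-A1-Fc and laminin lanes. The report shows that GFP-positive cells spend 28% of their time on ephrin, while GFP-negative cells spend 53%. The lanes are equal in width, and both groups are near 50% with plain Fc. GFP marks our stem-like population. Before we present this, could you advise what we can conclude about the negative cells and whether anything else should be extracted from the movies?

The GFP-negative cells show no apparent lane preference under these conditions, while the GFP-positive cells avoid ephrin-A1. Don't present 53% as attraction unless it reliably exceeds their own Fc control across independent experiments. Nor does it show that they cannot sense ephrin, since occupancy can hide changes in movement.

We would extract the following for both groups and their Fc controls:

- Check speed and crossings per cell first, because cells that barely move will average about 50% simply from where they landed.
- Score the fraction of boundary encounters ending in a turn or a crossing, in each direction, as the most direct test of repulsion.
- Compare speed, pauses and rounding on each lane type to reveal responses that don't alter position.
- Plot occupancy per cell, since the average could conceal avoiding and preferring subsets.
- Plot occupancy over time to distinguish initial attachment bias from active sorting or a fading response.

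If the negative cells cross freely at unchanged speed, you can say, "Stem-like cells avoided ephrin-A1, whereas GFP-negative cells showed no detectable response at this coating concentration." Show confidence intervals across independent cultures, and call a single overnight run preliminary. For follow-up, surface EphA2 staining would help test whether receptor levels explain the difference. Stopping cells can take more protein than repelling them, though this may not hold for glioma, so try about fivefold more ephrin with a matched Fc control before calling the negative cells unresponsive.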